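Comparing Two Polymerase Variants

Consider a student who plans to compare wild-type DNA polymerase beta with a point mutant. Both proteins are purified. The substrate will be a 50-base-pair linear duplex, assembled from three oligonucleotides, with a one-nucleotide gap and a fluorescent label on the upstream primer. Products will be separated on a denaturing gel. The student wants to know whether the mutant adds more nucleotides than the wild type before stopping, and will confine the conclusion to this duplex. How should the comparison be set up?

DNA holds supercoils only when its strands are prevented from rotating freely, as in a covalently closed circle. This is why substrate preparation matters when repair patches are measured on plasmids. A circle sealed by ligase is relaxed, and in Xenopus egg extract it can give much shorter patches than the same circle after negative supercoiling. Anyone seeking the limit of patch length in an extract should therefore assay a gyrase-treated plasmid beside the relaxed one.

The student's duplex has free ends and cannot retain supercoils. Gyrase would produce no second form to test, and the intended conclusion makes no claim about plasmids or cells. The ordinary comparison is appropriate.

1. Anneal the labeled primer and the downstream oligonucleotide to the template, with the unlabeled strands in slight excess. Check assembly on a native gel, and use one batch for both enzymes.

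2. Determine the concentration of each polymerase, preferably as active enzyme, and use equal amounts.

3. Prepare a common mixture of duplex, buffer, magnesium and all four deoxynucleoside triphosphates. Divide it among the two variants and a control without enzyme.

4. Start the reactions at the same temperature, withdraw samples at matched times, and stop them in formamide containing EDTA.

5. Heat the samples and resolve them on a denaturing polyacrylamide gel beside the unextended primer.

6. Divide the intensity of each product band by the total intensity of extended products in its lane. Record the fraction of primer extended as well, so that a slower enzyme is not mistaken for one that stops earlier.

7. Repeat the experiment independently, and judge any difference between variants against the scatter among replicates.

The student should proceed with the linear duplex, without a gyrase step, and report the two product distributions for that substrate.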